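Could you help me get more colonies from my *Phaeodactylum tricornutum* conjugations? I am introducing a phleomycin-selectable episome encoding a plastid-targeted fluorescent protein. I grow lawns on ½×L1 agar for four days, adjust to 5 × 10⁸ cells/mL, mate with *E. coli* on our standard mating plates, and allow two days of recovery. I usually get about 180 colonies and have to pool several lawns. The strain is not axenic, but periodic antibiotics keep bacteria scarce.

A count like yours is the product of how many diatoms enter the mating and how readily each becomes an exconjugant. The growth medium affects both your cell supply and that readiness. Lawns raised with 5% LB give roughly double the cells, and an equal number of those cells gives roughly double the colonies. The mechanism is unproven.

1. Make the growth agar by autoclaving 10 g agar in 450 mL water, then adding 500 mL sterile L1 and 50 mL LB at 50°C. It also serves for mating.
2. Raise the lawns in the light at 18°C for four days.
3. Inspect a sample microscopically. Omitting LB to starve bacteria seems prudent, but with a load as low as yours it sacrifices yield. If you see overgrowth, clean up the stock first.
4. Resuspend at your usual density and leave mating, recovery and selection unchanged.

This advice rests on limited evidence, so carry plain-grown cells through the first run too. Record the harvest per lawn and the colonies per 10⁸ diatoms separately.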